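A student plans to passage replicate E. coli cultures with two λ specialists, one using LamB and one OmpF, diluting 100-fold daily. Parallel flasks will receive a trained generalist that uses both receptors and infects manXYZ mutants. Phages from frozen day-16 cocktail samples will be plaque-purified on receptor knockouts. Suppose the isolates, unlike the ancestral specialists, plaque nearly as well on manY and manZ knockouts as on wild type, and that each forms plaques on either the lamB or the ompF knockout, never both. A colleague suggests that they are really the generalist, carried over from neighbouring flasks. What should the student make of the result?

The obvious reading is that the specialists evolved to infect without ManY and ManZ, the inner-membrane proteins λ normally needs for DNA entry. Carryover could also produce phages that grow on those knockouts, but the generalist uses both outer-membrane receptors and would plaque on both the lamB and ompF knockouts. Every isolate plaques on only one. Contamination would therefore require the generalist to have entered the flasks and then lost a receptor in every lineage sampled, a much less economical explanation.

The receptor pattern argues strongly against the colleague's suggestion. The student should conclude that the phages evolved independence from ManYZ while remaining receptor specialists.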